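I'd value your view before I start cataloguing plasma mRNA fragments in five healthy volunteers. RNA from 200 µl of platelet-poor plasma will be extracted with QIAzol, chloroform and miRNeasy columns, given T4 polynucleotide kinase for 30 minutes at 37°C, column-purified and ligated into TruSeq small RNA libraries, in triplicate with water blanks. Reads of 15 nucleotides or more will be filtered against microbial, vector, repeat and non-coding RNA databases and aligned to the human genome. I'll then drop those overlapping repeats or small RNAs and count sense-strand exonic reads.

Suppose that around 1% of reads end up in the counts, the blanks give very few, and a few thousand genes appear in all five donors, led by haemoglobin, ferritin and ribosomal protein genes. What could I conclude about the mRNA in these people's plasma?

Let's ask what plasma contains that our water blanks don't. The blanks cover reagent contamination, but they contain no cell-free DNA or abundant human RNA to misalign, so those errors won't cancel.

Could DNA supply most of our counts? It would have to escape the acid phenol partition, ligate in a protocol built for RNA, and yield short inserts. Each step works against it. DNA would also cover both strands and fall mostly outside exons, with no reason to favour haemoglobin, ferritin and ribosomal protein genes.

What about chance alignments? They are a real concern at 15 nucleotides, but we have already removed the main sources: structural RNAs, repeats and microbial sequences. The remainder might add some weakly supported genes, but would hardly reproduce the expression profile of blood cells. We can size both backgrounds from the same data by comparing sense exonic read density with antisense and intronic density, and I'd expect a strong sense exonic excess.

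So we can reasonably conclude that these people's plasma contains real fragments of mRNAs from a few thousand genes, with a shared core dominated by transcripts abundant in red cell precursors and other blood cells. Individual genes supported only by a few very short reads remain tentative. The 1% is a share of our libraries, shaped by ligation and filtering, and isn't an absolute abundance. We also haven't shown whether intact transcripts circulate, what carries the fragments, or how much was released during collection.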